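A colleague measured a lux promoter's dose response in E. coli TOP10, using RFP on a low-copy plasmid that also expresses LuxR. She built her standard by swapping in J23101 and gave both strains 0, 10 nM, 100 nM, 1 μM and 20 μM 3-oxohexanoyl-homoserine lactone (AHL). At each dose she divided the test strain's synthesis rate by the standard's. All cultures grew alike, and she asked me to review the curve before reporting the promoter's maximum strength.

Recalculate every point against the J23101 wells that received no AHL. That was my main request, because LuxR and AHL together can repress J23101. Her careful matching may have shrunk the denominator as the dose rose, bending the curve upward. Losing a fraction r of the reference multiplies the result by 1/(1 − r). The error can be fourfold or more at her top dose, with smaller errors possible down to 10 nM. Equal growth does not exclude it.

Provided her zero-dose wells received solvent, she already has the data. She should average S = (dF/dt)/OD over exponential growth, using background-subtracted readings, and report Relative Promoter Units as S(test at each dose)/S(solvent-only reference). The legend should say that the reference had LuxR but no AHL.

Her dosed standards remain useful for estimating r = 1 − S(with AHL)/S(without AHL). The effect is thinly documented and its mechanism is unknown, so I also suggested testing J23101 without LuxR and PlacIQ with LuxR. Neither should respond to AHL if the repression is specific.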